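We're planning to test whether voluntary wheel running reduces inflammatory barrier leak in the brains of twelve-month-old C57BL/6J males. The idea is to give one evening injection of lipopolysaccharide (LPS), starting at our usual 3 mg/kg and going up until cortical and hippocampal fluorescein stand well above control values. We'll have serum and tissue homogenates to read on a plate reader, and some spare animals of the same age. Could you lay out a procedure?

Before going up in dose, use your spare mice to compare your single injection with 2 mg/kg given on two evenings in a row. With one injection there may be no workable dose between 3 mg/kg, which can barely cause leak, and 5 mg/kg, which can be fatal. The paired doses cause leak in two-month-old males, and the little evidence available suggests that few die. Your mice are older, and results vary from lab to lab, so let this comparison make the choice.

1. Form four small sedentary groups: 3 mg/kg once, 2 mg/kg twice, and a PBS group timed to match each. Get humane endpoints approved and arrange monitoring through the night.
2. House the mice on 12 hours of light and 12 of dark. Make up O55:B5 LPS in PBS at 0.5 mg/mL, and never thaw a stock a third time.
3. Inject intraperitoneally an hour after lights-off, working under red light. Don't shift to the animals' morning for convenience, because you will get less leak.
4. Give the repeat dose 24 hours later, using the previous day's weights. At 2 mg/kg, a 35 g mouse receives 140 µL each time.
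5. Wait 24 hours from each animal's last injection, then give 100 µL of sodium fluorescein at 100 mg/mL under the skin.
6. After 45 minutes, anesthetize, take blood for serum, perfuse, and dissect and weigh your regions.
7. Divide fluorescein per gram of tissue by fluorescein per microliter of serum, and tabulate that alongside survival.

If neither regimen is usable, troubleshoot the light cycle, LPS activity and assay before trying another dose. If the mice tolerate one injection and leak clearly more than their controls, keep it. If that is true only of the paired doses, give both runners and sedentary mice 2 mg/kg on two evenings.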